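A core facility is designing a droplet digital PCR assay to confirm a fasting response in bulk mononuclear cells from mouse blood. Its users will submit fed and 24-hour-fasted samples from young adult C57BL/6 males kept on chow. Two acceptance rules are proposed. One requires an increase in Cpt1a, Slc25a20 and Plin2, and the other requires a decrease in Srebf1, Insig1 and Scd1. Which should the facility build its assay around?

**1. How do the measurements arise?**

RNA from the cells is copied into cDNA and divided among droplets. The fraction of positive droplets gives each target's concentration. Normalising to reference genes, then dividing fasted by fed, gives each mouse's fold change.

**2. Which rule suits these samples, and why?**

The second does. In these mice the three SREBP-1 pathway genes fall across the group, although individuals vary. The first rule borrows PPARα targets from human work and can reject a successful fast, as Cpt1a and Slc25a20 do not clearly increase and Plin2 declines. Counting droplets measures the same transcripts as qPCR, so the problem remains.

**3. What should happen before the assay is fixed?**

Because laboratories' results disagree, the facility should try all six genes locally, targeting Srebf1a for Srebf1. It should sample the same mice fed and fasted, a week apart at one clock time, and verify weight loss, raised ketones and stable references. PPARα targets that rise can stay in the assay. If only the SREBP-1 genes respond, it should adopt the second rule.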